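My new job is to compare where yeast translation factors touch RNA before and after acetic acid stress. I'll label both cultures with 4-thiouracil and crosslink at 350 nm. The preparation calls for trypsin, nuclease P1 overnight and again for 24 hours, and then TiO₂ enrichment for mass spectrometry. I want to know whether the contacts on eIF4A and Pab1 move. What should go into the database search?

P1 leaves monophosphates, so my instinct is to enter only +306.0253 Da, for 4-thio-UMP minus H₂S. But that would miss the adduct identified most often in this preparation, which has two phosphates and adds 385.9916 Da. The second phosphate is mainly on the nucleotide, for reasons still unclear, so I shouldn't assume it reflects stress signalling. I can't predict my net gain, so I'll search both conditions with +306.0253 alone and then with both masses, at a 1% false discovery rate. If the heavier adduct brings extra matches with convincing fragments, it stays.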